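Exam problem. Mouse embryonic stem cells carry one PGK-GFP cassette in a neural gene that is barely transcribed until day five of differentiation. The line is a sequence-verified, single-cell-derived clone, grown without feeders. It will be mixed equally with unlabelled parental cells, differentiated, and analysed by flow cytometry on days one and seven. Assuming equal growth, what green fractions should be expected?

Answer. Contamination of the labelled stock with untargeted cells is unlikely, because it is a verified clone.

However, the label resides in a gene whose activity changes between measurements. An insert's output can rise with its host's, probably through neighbouring enhancers or chromatin. Half the cells are carriers throughout, but fewer may cross the green threshold on day one than on day seven. That increase would masquerade as a growth advantage.

In cultured cells this is a possibility to test, since PGK often works at quiet loci. The warning comes from mouse embryos, where PGK reporters become visible with strong zygotic host expression, near eight cells at Pou5f1 but only in blastocysts at Sox2.

Predict for this locus a green fraction of 0.5 × d, where d is the proportion of carriers detectable that day. Measure d on both days in a pure culture of the clone, gating against parental cells. Expect 50% only where d approaches one, and otherwise measure the mixture by quantitative PCR.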